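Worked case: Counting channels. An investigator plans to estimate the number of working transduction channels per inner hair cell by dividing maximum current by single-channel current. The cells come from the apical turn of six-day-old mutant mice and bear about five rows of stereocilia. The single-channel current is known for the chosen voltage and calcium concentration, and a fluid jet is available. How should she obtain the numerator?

Counting units from their summed output assumes that all are active together. This is hard to arrange when a single force must reach them through an uneven and easily damaged framework. At low force some units go uncounted because they are idle, and at high force some go uncounted because they are broken.

A five-rowed bundle can move poorly in a jet, which probably leaves some rows insufficiently deflected. Strengthening the sinusoid can split it before recruitment is complete. Any shortfall passes directly into the count, and the investigator might conclude that the additional stereocilia bring no additional channels.

She should hold the sinusoid at a safe amplitude and test for a reserve with an excitatory offset. Pilot cells establish the drive at which rows separate. Staying below it, she delivers a burst, a step toward the tallest row, and an identical burst. Suggested, though unvalidated, settings are five cycles at 50 Hz and a 100 ms step at a quarter of the peak drive. She enlarges the step until the second response stops increasing, provided that the bundle stays together.

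From the mean peak-to-peak currents, I1 and I2, she calculates R = I2/I1. If R exceeds one, and repetition without the step gives no gain, a count based on I1 is probably too low. She should report all three values and use the largest reproducible current as her numerator, stating the count as a minimum.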